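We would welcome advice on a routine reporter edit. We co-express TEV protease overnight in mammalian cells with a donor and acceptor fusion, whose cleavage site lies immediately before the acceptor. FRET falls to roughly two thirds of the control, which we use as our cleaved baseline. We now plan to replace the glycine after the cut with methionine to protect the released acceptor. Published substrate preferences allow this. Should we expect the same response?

Expect to lose most of it. Complete cleavage brings FRET near zero, so your baseline suggests that two thirds remains uncut, probably because the acceptor hinders access. With cutting that slow, methionine can push FRET almost back to control despite its tolerance in vitro. Leave glycine alone and follow it with a charged spacer around ten residues long, which may protect the acceptor too. Evidence covers few reporters, so titrate protease on yours. A modest dose should give near-zero corrected FRET across cells and a calibrated donor-to-acceptor ratio near one.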